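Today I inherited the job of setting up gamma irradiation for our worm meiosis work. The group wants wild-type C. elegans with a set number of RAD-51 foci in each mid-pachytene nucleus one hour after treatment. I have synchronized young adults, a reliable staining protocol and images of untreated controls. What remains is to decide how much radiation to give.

I should expect only about 0.7 extra foci per Gy, roughly a third of what standard break yields imply, so calculating from breaks would underdose the worms. I will start from dose in Gy ≈ (target foci − 5) / 0.7, which applies between about 10 Gy (12 foci) and 30 Gy (25 foci). Going much higher has a cost, because 60 Gy or more shifts foci toward chromosome centers. Not every lab finds the same response, so I will count foci at doses bracketing my estimate and choose from those counts.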